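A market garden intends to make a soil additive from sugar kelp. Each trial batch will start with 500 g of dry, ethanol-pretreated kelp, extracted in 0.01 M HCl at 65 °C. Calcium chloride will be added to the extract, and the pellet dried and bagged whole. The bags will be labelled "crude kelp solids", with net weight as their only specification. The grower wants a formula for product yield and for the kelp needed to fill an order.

Yield is the mass of the wanted product divided by the mass of feed, so the derivation starts by identifying the product.

Adding calcium chloride produces a solid that is separated from the liquid and dried. Call its mass P. Everything in P goes into the bag.

If P were being reported as alginate, its composition would matter. Pellets made this way contain little measured mannuronic acid and more fucose, so their weight would be likely to overstate an alginate yield. Some alginate also remains in the supernatant. That claim would call for washing and sugar analysis beside a known alginate.

Here, however, the bags promise only a weight of crude solids. Every component of the pellet counts as product, and anything left in the liquid is simply not part of it. The balance therefore measures exactly the quantity wanted.

1. Confirm that the 500 g of kelp is on a dry basis, so that changing moisture does not shift the denominator.
2. Weigh an empty drying tray and call its mass T.
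3. Precipitate the whole extract, collect the pellet and transfer all of it to the tray, just as it would be handled in production.
4. Dry it until successive weighings agree, let it cool away from damp air, and record the combined mass G.
5. Subtract the tray to obtain P = G − T, in grams.

The yield follows directly:

Product yield (%) = 100 × P ÷ 500.

Each gram of dry kelp gives P ÷ 500 grams of additive. An order of Q grams therefore requires:

Dry pretreated kelp (g) = Q × 500 ÷ P.

Repeat the batch a few times under the same conditions, use the mean P, and let the spread guide how much spare kelp to allow. Report the result as the yield of crude kelp solids, and plan production from the dry weight.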